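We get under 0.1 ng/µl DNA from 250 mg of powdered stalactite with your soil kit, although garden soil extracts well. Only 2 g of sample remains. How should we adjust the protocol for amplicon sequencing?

Dissolve the carbonate before lysis, because stalactites hold few cells and the mineral traps their DNA. First try PCR on your existing extract, neat and diluted 1:10, since it may already amplify.

Otherwise, rotate 250 mg in 10 ml of 0.5 M EDTA, pH 8, until dissolved, usually overnight. Centrifuge and bead-beat the pellet in the kit's lysis buffer. Recover released DNA from the supernatant on a 30 kDa centrifugal filter, wash with Tris, and add it to the lysate before binding. Elute in 30 µl, passing it through twice.

Practise on clean calcite spiked with a few cells, and keep 1 g of sample in reserve. Use 30 to 35 PCR cycles and sequence extraction blanks too, as reagent contaminants can dominate at this yield.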